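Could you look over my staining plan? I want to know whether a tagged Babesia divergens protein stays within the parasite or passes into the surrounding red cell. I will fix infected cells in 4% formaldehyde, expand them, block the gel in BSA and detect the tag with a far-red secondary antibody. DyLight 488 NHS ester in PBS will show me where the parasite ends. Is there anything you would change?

Test the diluent first. In expanded Plasmodium falciparum blood stages, this dye highlights protein-dense structures in PBS, but outlines red cell, parasite and nuclear membranes in 3% BSA/PBS. Blocking alone does not produce those outlines. If BSA acts through something the two parasites share, Babesia may respond similarly.

Cut two pieces from one blocked gel. Stain both with 10 µg/mL dye for 2.5 hours at room temperature in the dark, one in PBS and one in 3% BSA/PBS, and image with matched settings. If BSA gives clearer rims, use it to place your protein.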